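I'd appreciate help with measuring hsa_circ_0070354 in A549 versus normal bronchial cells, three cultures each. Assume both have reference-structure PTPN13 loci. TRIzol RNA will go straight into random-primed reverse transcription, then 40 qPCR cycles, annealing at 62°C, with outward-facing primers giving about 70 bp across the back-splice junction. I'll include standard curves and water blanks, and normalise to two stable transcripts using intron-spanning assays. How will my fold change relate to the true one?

There is no DNase step, and TRIzol RNA usually carries some genomic DNA, which water blanks won't reveal. To matter, though, that DNA must give a product. On a reference-structure PTPN13 locus, your primers point away from each other, as they do on the linear transcript. They face each other only once back-splicing joins the ends. A tandem duplication could create a similar template, but your assumption excludes that. The intron-spanning reference assays are also protected, so residual DNA should contribute little to either side of the ratio.

Random priming is appropriate for a circle. Reverse transcriptase can travel around it more than once and inflate apparent copy number, but the same circle is being copied in both cell types, so that factor should largely cancel.

With a single specific product, Cq values within your standard curves and correction for efficiency, your fold change should closely track the true A549-to-normal ratio, within the variation among your three cultures.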